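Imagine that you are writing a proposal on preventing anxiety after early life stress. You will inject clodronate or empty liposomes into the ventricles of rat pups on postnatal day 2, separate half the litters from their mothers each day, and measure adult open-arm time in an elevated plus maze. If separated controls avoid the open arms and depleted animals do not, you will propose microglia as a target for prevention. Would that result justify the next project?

The detail to notice is day 2. At that age, empty liposomes are biologically active. A day after injection, the frontal cortex has a lower percentage of amoeboid microglia than it does after saline. So your control pups begin their stress with altered microglia.

Does that affect behavior? We don't know, for anxiety or for memory. Separation impairs working memory in females given empty liposomes on day 2, but that deficit doesn't appear with day 10 injection. Perhaps swallowing liposomes adds a second challenge. Perhaps the cold anesthesia does, or the age difference is chance.

Here is what you do. Begin with pups given saline or empty liposomes on day 2 or day 10, and collect brains 24 hours later. Divide unbranched microglia by all microglia scored and multiply by 100. Don't use average branching, which misses the change. Your younger saline pups should have a much higher percentage than the older ones, and that tells you the assay works. A gap between saline and liposomes tells you the vehicle is active, but it doesn't answer the anxiety question.

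For that you need the step that matters most. Put saline animals, stressed and unstressed, into the behavioral cohort. If you can double your original four groups, include uninjected animals under both conditions too, with enough rats to test interactions.

You may be tempted just to inject on day 10, when the vehicle causes no detectable shape change. But clodronate then lowers spontaneous alternation in adult females on its own, so you acquire another complication.

Now read the outcome. If stress cuts open-arm time clearly more with empty liposomes than with saline, change to liposome-free depletion. If the cuts are similar, liposomes aren't required, but the procedure still might be. Build your proposal around stress alone only if the rats that never met a needle show the effect too.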